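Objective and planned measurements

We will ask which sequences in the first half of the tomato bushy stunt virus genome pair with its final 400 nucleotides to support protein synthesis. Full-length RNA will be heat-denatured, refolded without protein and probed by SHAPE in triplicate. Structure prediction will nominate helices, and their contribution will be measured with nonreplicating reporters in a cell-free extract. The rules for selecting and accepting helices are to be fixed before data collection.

Candidates will be the union of helices joining these regions in two optimal structures, one computed with SHAPE restraints (slope 2.6, intercept −0.8 kcal/mol) and one without. Pairing distance will be unlimited and all other settings shared.

Both are needed because restrained folding of this refolded RNA detects functional helices that thermodynamics misses, yet omits others, even from its suboptimal structures. The omissions arise partly because some pairings are largely unformed in the sample. We expect partial recovery from the unrestrained fold, whose benefit rests on one known pairing and whose false-lead rate is unknown.

High reactivity and alternative predicted partners will not be exclusion criteria, since both occur in functional pairings. Should both models lack a known or covarying contact, we will first try removing any terminal constraints and adding a direct complementarity search.

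Each candidate will receive a disruption of each strand and a compensatory double mutant, with weak effects reassayed under competition. We will accept a helix when disruption lowers reporter output and compensation restores it, whichever fold nominated it.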